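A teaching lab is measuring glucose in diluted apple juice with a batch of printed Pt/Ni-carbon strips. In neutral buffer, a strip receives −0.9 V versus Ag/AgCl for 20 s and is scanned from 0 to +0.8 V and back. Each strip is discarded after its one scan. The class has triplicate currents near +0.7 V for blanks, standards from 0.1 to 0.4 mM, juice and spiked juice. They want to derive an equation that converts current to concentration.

A hasty result would overstate the glucose by treating the whole anodic current as sugar oxidation. Nickel oxidation and charging also produce current in a blank, so the equation needs an intercept.

Start at the surface. During the pulse, platinum generates hydroxide. During the scan, this local alkalinity lets nickel form NiOOH, which oxidizes glucose and is then reoxidized. At low concentrations, the extra current is approximately proportional to glucose concentration, c. Adding the background gives I = b + mc.

One line can describe all the readings only if the sensitivity, m, is the same throughout. That fails when one such electrode is scanned repeatedly in glucose, probably because gluconate stays on the oxidized nickel. A hold near −0.2 V for 60 s between scans is then appropriate. Here, each strip is discarded after one scan. No reading inherits products from another, so ordinary calibration applies, with no cleaning hold or correction for run order.

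1. Read every current at the same potential near +0.7 V. Inspect the triplicates, whose spread includes variation between strips.
2. Fit I = b + mc to the blanks and standards by least squares. Check the residuals for curvature, since the current eventually saturates.
3. Rearrange to c = (I − b)/m and insert the mean juice current. If it exceeds the highest standard, dilute further and use new strips.
4. Multiply by the total dilution factor, D, to obtain the original concentration, D(I − b)/m.
5. Calculate percentage recovery as 100 × (spiked concentration − unspiked concentration)/added concentration, all on the same dilution basis. A value near 100 supports using the buffer slope for juice.
6. Report uncertainty from both the replicates and the fit.

Nickel also oxidizes other juice components, including fructose, so express the answer as glucose equivalents unless a glucose-specific assay confirms it.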